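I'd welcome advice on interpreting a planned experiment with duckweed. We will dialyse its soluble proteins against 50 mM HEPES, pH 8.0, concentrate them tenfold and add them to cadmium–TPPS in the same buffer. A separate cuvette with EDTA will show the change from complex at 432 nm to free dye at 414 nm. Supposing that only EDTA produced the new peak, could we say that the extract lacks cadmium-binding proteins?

Many people would first ask whether acidic plant sap had upset the dye, but dialysis into the assay buffer removes that worry.

What catches my eye is that a concentrated biological mixture is being judged against a very simple control. Such mixtures can disable the means of detection, so that plenty of target produces hardly any response. In nanopore sequencing, extracts from blood cultures can contain microbial DNA and still shut down the pores meant to read it, probably because impurities come through the preparation.

Your vulnerable sensor is the dye, and the material you are concentrating may be what silences it. You could end up reporting no binders in an extract that has several.

Proteins are known to bind metal-free TPPS and shift it far enough toward 432 nm to disguise its release. I can only suspect this for duckweed, but that makes your negative inconclusive. To settle it, scan cadmium-free TPPS with and without your highest extract load, then repeat both scans in 0.1% SDS, which suppresses the interaction and should return a shifted peak to 414 nm. If it does, run the assay with that detergent, and confirm that EDTA added alongside the extract gives the peak. Verify any important negative by a method without dye or SDS.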